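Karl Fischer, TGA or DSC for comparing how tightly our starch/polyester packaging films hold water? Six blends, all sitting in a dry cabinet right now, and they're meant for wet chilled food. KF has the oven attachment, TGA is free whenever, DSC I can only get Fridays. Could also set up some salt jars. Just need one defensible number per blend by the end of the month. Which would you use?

I'd use the salt jars, and report equilibrium water uptake per gram of dry film at high humidity and chill temperature. Straight from the dry cabinet, any of the three instruments would mostly tell you about storage history. Uptake strictly measures how much water is held at a given water activity, but it is the most defensible single number for your application.

Put saturated potassium sulfate, with excess solid, in a sealed jar at 4 °C, giving about 98% RH. Suspend three pieces of each blend above it, around 0.3 to 0.5 g each and of similar thickness. Weigh every two or three days in closed weighing bottles, letting them reach room temperature first to avoid condensation. Stop when successive weights agree within about 0.1%. Allow two to three weeks and watch for mould. If they are still creeping up at the deadline, report uptake at a common time.

Use oven KF on matching cabinet pieces to correct the starting weights for residual water. Around 130 to 150 °C is a reasonable start, but run a blank and check that the drift returns to baseline. KF beats TGA here because glycerol or other volatiles would count as water in a mass loss. TGA is a reasonable fallback if the blends have no volatile plasticizer, though I wouldn't rank binding by its water loss temperature, which depends heavily on thickness and diffusion.

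DSC is the better choice if the number must specifically describe bound water. Soak the films, blot and seal them in hermetic pans, cool to −50 °C and heat at 5 °C/min. Subtract freezable from total water and report it as nonfreezing water per gram of dry film. Triplicates would take two or three Fridays.

Start the jars today. If the films will touch liquid, soak a parallel set at 4 °C and dry it afterwards, because leaching of plasticizer or starch can make an absorbent blend look deceptively good.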